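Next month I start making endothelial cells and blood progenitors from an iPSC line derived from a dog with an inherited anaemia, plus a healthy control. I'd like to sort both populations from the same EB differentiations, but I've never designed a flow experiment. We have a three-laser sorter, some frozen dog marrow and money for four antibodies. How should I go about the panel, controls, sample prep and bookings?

Plan to sort around day 7 after EB plating. In attached dog EBs given blood cytokines and EPO on day 6, CD34+ CD45+ cells appear around days 6 to 7 and can vanish by day 9, even as floating cells multiply. Timing may vary with line and protocol, so pilot both lines daily on days 5 to 9.

I would buy CD34-PE (clone 1H6), CD45-APC (YKIX716.13) and CD31-FITC with documented dog reactivity, using DAPI for viability, assuming violet, blue and red lasers. Save the fourth purchase for CD144, or a replacement if CD31 fails. Gate live singlets, then sort CD34+ CD45+ progenitors and CD31+ CD45-negative endothelial candidates. The earliest blood cells lack CD45, so confirm both fractions with colony assays and acetylated LDL uptake.

Titrate on thawed marrow, where CD34+ cells should be a few percent at most. Marrow is a poor endothelial control, so borrow canine endothelial cells if possible. Include unstained EB cells, fluorescence-minus-one controls and single-stained compensation beads that bind both mouse and rat antibodies.

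Pool floating and adherent cells, dissociating with collagenase followed by brief Accutase and checking on marrow that the epitopes survive. Block with dog serum, stain for 30 minutes on ice, and filter through 40 µm mesh. Sort at about 5 million cells per mL through a 100 µm nozzle into serum-containing medium.

Show the facility your panel before ordering. Book one titration session, the pilot analyses, a practice sort, and then three-hour slots for at least three independent differentiations. Always run both lines together, and scale up from the pilot by adding wells rather than days, since a million cells at 1% may return only 5,000.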